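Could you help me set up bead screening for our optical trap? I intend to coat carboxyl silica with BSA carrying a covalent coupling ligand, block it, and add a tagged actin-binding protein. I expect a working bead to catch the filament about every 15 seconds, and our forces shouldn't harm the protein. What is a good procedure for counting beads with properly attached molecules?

Make two batches, because beads of this kind can catch actin once even when the ligand is missing. The evidence is slim and gives no rate, but counting every catch could inflate your total.

Activate the beads with EDC/sulfo-NHS and coat them at 9 mg/ml with 17 μM BSA, ligand-bearing for one batch and ligand-free for the other. Give both the same block, the complete fusion protein and the same washes. Including the complete protein matters most, since buffer or tag alone cannot show adsorbed binding activity.

Screen 50 to 100 beads per batch without discarding any. If your 15-second estimate holds, stay with each bead for about 150 seconds after its first catch.

Repeated catches without ligand call for better washing or blocking. Frequent lone catches confined to coupled beads call for a look at slow rebinding or damage. With silent controls and few lone catches, count normally and state an upper bound on background. If controls catch once and coupled beads repeat, use two events as your practical, still unvalidated, minimum, and report totals with and without the one-timers.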